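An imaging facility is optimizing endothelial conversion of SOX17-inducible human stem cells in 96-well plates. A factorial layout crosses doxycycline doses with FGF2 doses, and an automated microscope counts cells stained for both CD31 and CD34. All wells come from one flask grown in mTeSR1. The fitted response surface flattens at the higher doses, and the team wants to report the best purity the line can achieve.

Reporting that plateau as the line's limit could understate achievable purity by tens of percentage points. Each well's count reflects its doses and its cells' earlier growth conditions. One source flask makes those conditions constant, so the fit cannot detect their contribution. Add maintenance medium as a factor. Grow one flask in albumin-free E8 for around three passages, keep another in mTeSR1, and induce and image both on identical schedules. Expect E8 to raise the plateau, but trust your own comparison, because evidence across lines is lacking.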